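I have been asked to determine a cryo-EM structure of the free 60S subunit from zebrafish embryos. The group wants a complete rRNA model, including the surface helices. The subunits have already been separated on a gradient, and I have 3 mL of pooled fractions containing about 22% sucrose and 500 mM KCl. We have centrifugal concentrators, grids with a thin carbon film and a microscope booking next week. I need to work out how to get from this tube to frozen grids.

My instinct is to wash out the sucrose, since it costs contrast. But free subunits can aggregate and lose their outer structure without it, even on carbon. The damage might happen on the concentrator membrane or at the air–water interface, so I will cover both by keeping 12% during concentration and 1.2% on the grid.

1. I will dilute once, sixfold. Each solute in the diluent follows (6 × target − pool)/5, so targets of 12% sucrose and 100 mM KCl require 10% sucrose and 20 mM KCl. I need 15 mL, also containing 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. I will ultrafilter to about 2 µM and snap-freeze any spare stock. There will be no gel filtration or sugar-free washes.
3. Just before plunging, I will dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. That leaves 200 nM subunits in 1.2% sucrose. Any other dilution means setting the sucrose separately.
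4. I will put 4 µL on glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.

These amounts rest on limited experience with human 60S, so I should screen either side of 1.2% for clumping and contrast. If time allows, tomograms will show ice thickness, particle depth and crowding at hole edges.

I must also remember that a 2 Å core would not prove the surface is intact. If expansion segments or stalks are weak, I will see whether they share a face that could touch an interface. Then I will repeat the preparation with more sucrose and compare maps from equal particle numbers, both filtered to about 6 Å. Density that returns would implicate my handling, although I expect some real motion in the L1 stalk and expansion segments regardless.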